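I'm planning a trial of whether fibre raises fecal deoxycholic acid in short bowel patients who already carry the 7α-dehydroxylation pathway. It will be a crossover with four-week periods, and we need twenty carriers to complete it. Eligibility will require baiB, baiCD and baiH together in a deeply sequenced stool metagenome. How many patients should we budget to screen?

Differences in remaining bowel length are the obvious concern, but the crossover makes each patient their own control. Your budget depends more on an entry test that assumes its markers belong to one population. Where others share them, the target seems more plentiful than it is, much as the bone dye calcein exaggerates zebrafish jaw mineral by also staining dead skin cells.

Your three genes, along with baiA and baiF, can appear in nearly every short bowel stool, even with almost no secondary bile acids. Homologs in other bacteria are probably responsible. You would fill the trial quickly, possibly with people who have no pathway to stimulate, and might wrongly dismiss fibre.

Make baiE the entry criterion, with baiG or baiI as supporting evidence that some true producers will lack. To avoid turning carriers away, include uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25 with your Clostridium scindens references. A lower identity cutoff is no substitute, as it can admit baiE-like genes outside complete operons. The marker evidence is limited, so run a pilot with fecal bile acids to check the calls and estimate the carrier fraction. Then divide twenty by that fraction and allow for dropout. If it were a quarter, you would screen at least eighty.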